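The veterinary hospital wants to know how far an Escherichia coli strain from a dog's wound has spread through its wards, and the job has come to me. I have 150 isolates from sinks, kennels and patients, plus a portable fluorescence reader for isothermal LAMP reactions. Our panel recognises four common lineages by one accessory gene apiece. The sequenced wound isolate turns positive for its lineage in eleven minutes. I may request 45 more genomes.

A ward map drawn from LAMP positives alone could show a room as free of the strain when it is living there without the marker. Accessory genes can vanish from otherwise near-identical isolates, and changing the amplification chemistry does nothing about that. The eleven-minute result tells me only that this one isolate has the gene.

I therefore need a positive identification as something else before dropping anything. I will run known positives and negatives at matched DNA input and put each time cutoff just after the early cluster of true positives. Late signals stay unassigned, because nonspecific amplification could otherwise throw out a match.

After keeping the target positives, I will test the negatives for the other three lineages, starting with the hospital's commonest. Whatever remains gets a species check and first call on sequencing. Target positives across wards and dates come next, with a few excluded isolates as a check. Genome distances will settle the matches, and unsequenced candidates stay unresolved. I have no loss rate for this marker, so I will inspect the reads of any missed matches.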